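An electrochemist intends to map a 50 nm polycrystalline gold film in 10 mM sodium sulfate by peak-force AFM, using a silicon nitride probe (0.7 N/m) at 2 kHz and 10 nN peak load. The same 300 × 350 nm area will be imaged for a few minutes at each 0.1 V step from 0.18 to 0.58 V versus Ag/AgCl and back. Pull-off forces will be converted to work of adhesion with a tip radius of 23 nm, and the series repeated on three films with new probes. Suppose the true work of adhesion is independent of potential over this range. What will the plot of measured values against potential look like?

We start with pull-off force, which is proportional to tip radius times work of adhesion. Since we hold the radius at 23 nm in the calculation, any blunting would look like rising adhesion. At 2 kHz, nine maps of a few minutes each give roughly three million taps, so wear deserves an estimate.

A 10 nN load gives a contact radius of roughly 1.4 nm and a mean pressure near 2 GPa. That might flatten a few gold asperities, but it is far below silicon nitride's hardness of around 20 GPa. Peak-force tapping also involves little sliding, which limits wear in water. A false 20% rise would need the radius to grow by nearly 5 nm, and a much smaller change is likely under these conditions. Wear would also follow elapsed time, so it would keep accumulating on the return sweep and leave the two branches apart. It could not give a trend that reverses with voltage.

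We should therefore expect an essentially flat plot from 0.18 to 0.58 V, with forward and return values overlapping within scatter. The three films may sit at somewhat different heights because actual tip radii and local grain curvature differ, but those offsets create no slope.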